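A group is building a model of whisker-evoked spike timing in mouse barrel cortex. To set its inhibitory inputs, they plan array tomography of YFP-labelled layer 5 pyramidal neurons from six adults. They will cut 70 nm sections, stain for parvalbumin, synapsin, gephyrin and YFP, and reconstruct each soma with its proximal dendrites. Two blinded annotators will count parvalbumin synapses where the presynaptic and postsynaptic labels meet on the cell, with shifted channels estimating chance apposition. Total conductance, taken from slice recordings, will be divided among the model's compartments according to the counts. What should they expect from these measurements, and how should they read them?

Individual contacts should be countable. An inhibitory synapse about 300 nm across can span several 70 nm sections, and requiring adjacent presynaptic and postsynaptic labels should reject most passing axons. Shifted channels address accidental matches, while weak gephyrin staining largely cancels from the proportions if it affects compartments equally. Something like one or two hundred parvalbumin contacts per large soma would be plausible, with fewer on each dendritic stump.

Since the model uses proportions, that condition of equal loss carries the result. What would show whether a real synapse is as likely to display gephyrin on the soma as on a dendrite? It would take a second postsynaptic marker, because contacts rejected for lacking gephyrin never enter the counts. General principles do not say which compartment would suffer. Limited experimental evidence suggests the answer, which is that somatic parvalbumin contacts lack detectable gephyrin more often than dendritic ones. The planned soma-to-dendrite ratio could be low by something like a fifth, although that size is uncertain.

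I would have them stain for the GABA-A receptor α1 subunit as well, and use it as the postsynaptic criterion. Tallying the receptor-confirmed contacts without gephyrin in each compartment will reveal the bias in their own tissue. They should allocate conductance from the receptor-confirmed counts and report total bouton contacts alongside, treating any timing prediction that changes between the two as sensitive to marker coverage.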